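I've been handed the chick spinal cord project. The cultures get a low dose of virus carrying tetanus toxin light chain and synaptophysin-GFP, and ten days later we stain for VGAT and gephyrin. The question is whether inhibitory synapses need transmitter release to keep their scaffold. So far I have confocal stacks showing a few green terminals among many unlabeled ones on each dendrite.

I can't assume those unlabeled terminals release anything. Toxin expression too weak to show GFP can still cleave VAMP2, so even my strictest cutoff could admit silent controls and mask an effect. The evidence comes from one culture system, so I'll check ours by staining for uncleaved VAMP2.

What I chiefly need is sister cultures, infected equally sparsely on the same day with either toxin or reporter-only virus. I'll measure gephyrin only opposite green VGAT-positive terminals in both, on GFP-free cells, and compare coverslips within preparations. Those controls cannot contain toxin.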